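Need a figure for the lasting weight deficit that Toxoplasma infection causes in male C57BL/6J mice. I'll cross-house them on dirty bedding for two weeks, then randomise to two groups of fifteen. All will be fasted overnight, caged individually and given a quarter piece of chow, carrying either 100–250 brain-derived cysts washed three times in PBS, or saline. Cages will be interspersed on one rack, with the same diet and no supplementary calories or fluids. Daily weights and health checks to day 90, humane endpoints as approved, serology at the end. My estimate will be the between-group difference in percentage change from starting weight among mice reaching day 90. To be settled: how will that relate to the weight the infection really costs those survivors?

I picture one of these mice meeting unfamiliar bedding, going hungry overnight, then finding himself alone with a scrap of chow. He loses some weight, eats, and regains it within days. Living alone and being weighed daily may alter his growth for longer, but his saline neighbour has the same experience on the same rack. For handling to masquerade as wasting, it would have to affect the groups differently for three months. The only extra procedural exposure is a trace of washed brain material, eaten once, and I can't see that doing so.

Next, the parasites invade his gut. During roughly the second week he becomes ill, eats less and loses fat and muscle. He may recover partly, but at day 90 he should still carry a chronic infection, which serology will support. His reduced appetite is part of what the infection costs him, so I wouldn't subtract it.

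I do wonder about the mice that reach humane endpoints, since they are probably the worst affected. Losing them would matter for a figure covering all infected animals, but the question concerns survivors. Bias would require those survivors to have had unusually different growth prospects without infection, and among inbred males, with starting weight accounted for, I expect that to be small.

So I expect the between-group difference to be a fair estimate of the survivors' real deficit, including both weight lost and growth forgone. I would report it in percentage points of starting weight, alongside the number surviving.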